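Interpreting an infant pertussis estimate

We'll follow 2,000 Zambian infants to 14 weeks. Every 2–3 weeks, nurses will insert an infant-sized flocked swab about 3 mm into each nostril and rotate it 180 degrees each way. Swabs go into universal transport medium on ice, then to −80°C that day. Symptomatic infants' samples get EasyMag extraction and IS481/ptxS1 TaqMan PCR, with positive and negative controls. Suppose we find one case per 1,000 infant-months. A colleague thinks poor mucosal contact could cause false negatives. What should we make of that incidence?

Let's follow the bacterium. It grows on ciliated epithelium, which we normally sample in the posterior nasopharynx, several centimetres inside an infant's nose. Our swab goes in 3 mm and touches the skin-like lining at the entrance. Rotating it better won't close that gap, so we depend on secretions carrying bacteria forward. Heavily infected infants with runny noses may test positive, while lighter or later infections can be missed.

From there, flocked swabs release material well, cold storage preserves DNA, and multicopy IS481 gives sensitive detection. Those losses should be small beside the loss at collection. Our PCR controls never pass through a nose, so they cannot reveal it, and even a human DNA control could pass on nostril cells.

We have roughly 6,400 infant-months, meaning about six detected cases. Missing just six more would double the rate, which is quite plausible with this sampling.

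Our colleague is right, and the main problem is depth. We should treat one per 1,000 as a likely underestimate of symptomatic pertussis. We should confirm that 3 mm is really the intended depth, switch to nasopharyngeal swabs or aspirates, and collect paired samples from symptomatic infants before attempting any correction.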